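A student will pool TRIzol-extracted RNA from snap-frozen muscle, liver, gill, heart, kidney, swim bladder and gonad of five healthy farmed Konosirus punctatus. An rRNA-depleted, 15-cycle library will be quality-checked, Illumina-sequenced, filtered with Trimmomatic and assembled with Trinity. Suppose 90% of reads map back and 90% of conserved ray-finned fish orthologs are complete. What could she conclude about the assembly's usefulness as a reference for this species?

Let's imagine that someone uses this reference and gets a wrong answer despite both good scores. The likeliest route is that they search for a gene, find nothing, and declare it absent from the species. Mapping back only tests the RNA we collected, and conserved orthologs tend to be broadly expressed, so neither score would reveal missing transcripts specific to brain, retina, gut, larvae or infection. Some such gaps are almost certain. However, seven varied tissues should express most genes, so this limits particular uses without spoiling the resource.

Another route is treating every contig as a gene. Five fish bring allelic variation, Trinity separates isoforms, and rRNA depletion retains unspliced RNA. Reads map happily to all of these, and duplicated orthologs still count as complete. We should expect considerable redundancy, which would distort gene family counts, but routine clustering and gene-level quantification handle it well enough for most expression work.

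Could we have lost too much diversity through degradation or 15 amplification cycles? A poor library can map back well, but it would hardly yield 90% of conserved genes complete, so we can set that aside.

She can conclude that she has a good, broadly complete reference transcriptome, suitable for gene discovery, primer design, comparative work and expression studies in the sampled tissues. We would have her annotate it, group contigs into genes, and report the tissues and farmed origin, noting that the 90% completeness refers to conserved orthologs and that a missing transcript does not establish a missing gene.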